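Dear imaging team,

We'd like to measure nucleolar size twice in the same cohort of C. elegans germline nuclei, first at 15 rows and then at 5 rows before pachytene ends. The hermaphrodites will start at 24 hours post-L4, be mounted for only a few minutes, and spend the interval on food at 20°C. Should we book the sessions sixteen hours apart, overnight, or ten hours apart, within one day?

Dear colleague,

Starvation under the coverslip is the common fear with long experiments, but your worms will be feeding between sessions. The choice really turns on whether a standard travel rate applies to the particular stretch you have picked. Rules of thumb preserve the properties of their founding examples, and predict them even where they are absent. In molecular shuttles, for instance, an NMR signal expected to move one way moves the other once a porphyrin is tethered to the sliding ring, probably because the molecule now folds.

Ten hours for ten rows matches the familiar rate from nucleotide labeling, which blends in the fast early part of prophase. Your cohort has left that behind. After ten hours it would be eight or nine rows from the end, and at row 5 you would be measuring different nuclei.

Please book the sixteen-hour gap. Although nuclei cover about 1.2 rows per hour just after the transition zone, your first three rows are mid-pachytene, at 0.79, and your other seven are late pachytene, at 0.57. Those take roughly four and twelve hours. We also suggest a pilot with Dendra2-H2B worms, mounted as yours will be. Convert three rows with our 405 nm laser, reimage after ten hours in at least five gonads per region, and adjust the booking to those speeds.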